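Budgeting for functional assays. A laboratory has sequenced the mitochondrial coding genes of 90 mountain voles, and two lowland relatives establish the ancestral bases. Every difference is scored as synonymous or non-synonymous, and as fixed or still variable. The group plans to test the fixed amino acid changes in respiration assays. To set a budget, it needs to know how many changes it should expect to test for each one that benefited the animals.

The budget depends on the adaptive count, a = kA − kS × PA/(PS + 1), where k counts fixations, P polymorphisms, A non-synonymous and S synonymous changes. Without recombination, sweeps fix weakly deleterious mutations. High-frequency polymorphisms record this, so counting only derived frequencies of 15–75% tends to promise too many successes.

Diagnose the regime first. If sweeps occur and PA/(PS + 1) is clearly greater below 15% than at 15–75%, count everything unfixed from 15% upward. Keep 15–75% if competing beneficial mutations dominate. Under background selection, both windows can underestimate. Allow roughly kA/a assays per adaptive change.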